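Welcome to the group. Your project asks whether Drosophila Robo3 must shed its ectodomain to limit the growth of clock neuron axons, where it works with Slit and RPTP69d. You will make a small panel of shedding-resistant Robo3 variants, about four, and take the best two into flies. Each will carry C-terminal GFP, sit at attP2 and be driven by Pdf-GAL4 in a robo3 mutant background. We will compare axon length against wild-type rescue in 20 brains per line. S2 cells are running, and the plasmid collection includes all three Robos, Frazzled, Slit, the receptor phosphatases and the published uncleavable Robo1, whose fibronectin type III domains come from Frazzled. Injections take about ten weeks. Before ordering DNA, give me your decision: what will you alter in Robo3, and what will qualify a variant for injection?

The obvious design copies uncleavable Robo1 by giving Robo3 the fibronectin type III domains of Frazzled. Failure to rescue would then implicate shedding, but only if the replacement left the receptor's other functions intact.

Slit recognition should survive, since it resides in the distal immunoglobulin domains. GFP, attP2 and Pdf-GAL4 could affect activity or dose, but the wild-type rescue shares all three. Misfolding matters more, because a receptor trapped inside the cell would falsely appear resistant, so shedding must be measured relative to surface protein.

The replaced domains are also a large part of the extracellular surface available to neighboring membrane proteins. Robo3 works with RPTP69d, which has its own immunoglobulin and fibronectin ectodomain, and nothing stated locates any contact between them. A swap could therefore remove RPTP69d association along with cleavage. Such a variant would reach the surface, bind Slit, resist shedding and still leave axons too long, giving the expected answer for the wrong reason. This is only a risk, but the Robo1 construct cannot exclude it, and the plasmids needed to test it before a ten-week wait are already available.

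Smaller changes are less likely to disturb a partner, although sheddases often tolerate point mutations and depend more on an accessible stalk. The panel should therefore comprise two short deletions of different lengths between the last fibronectin domain and the membrane, one length-preserving replacement of that stalk, and the Frazzled swap as a fallback. The immunoglobulin, transmembrane and cytoplasmic regions stay native.

A variant qualifies if, in S2 cells where wild-type Robo3 is demonstrably cleaved, it sheds much less while retaining normal surface levels and Slit binding. It must also co-immunoprecipitate RPTP69d comparably to wild type, using the GFP tag and an unrelated membrane protein as the negative control. Confidence is high in these criteria and modest in any individual design. Inject the two most resistant variants that pass, and redesign any that lose RPTP69d association.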